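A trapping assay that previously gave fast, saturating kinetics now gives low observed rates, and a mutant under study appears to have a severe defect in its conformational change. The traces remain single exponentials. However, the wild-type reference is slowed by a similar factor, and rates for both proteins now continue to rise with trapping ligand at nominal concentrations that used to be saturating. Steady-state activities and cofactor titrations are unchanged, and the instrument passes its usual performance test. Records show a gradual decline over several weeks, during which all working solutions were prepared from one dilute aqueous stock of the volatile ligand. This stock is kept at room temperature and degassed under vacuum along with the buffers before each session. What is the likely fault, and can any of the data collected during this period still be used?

The stock has most likely lost ligand through evaporation and repeated vacuum degassing. Trapping is now slow enough to limit the observed rate, which explains why both proteins slowed and no longer saturate. The mutant's apparent conformational defect is therefore unproven.

To confirm this, compare old and freshly prepared ligand on wild type, which should recover its original plateau with the fresh stock. In future, degas only the buffer, add ligand afterward with a gastight syringe, and prepare solutions daily in sealed vials with little headspace.

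Some of the data can still be used:

1. Steady-state activities and cofactor titrations stand, provided they did not rely on that stock.
2. Early trapping runs are usable if they show a clear plateau and the same day's wild type matches its historical value, although their concentration dependence may be off.
3. Nonsaturating runs give only lower limits on the conformational rate. Normalizing to wild type will not rescue them, because the ratio may reflect differences in ligand binding or conformational equilibrium.
4. Series with clear curvature, collected in one session, may give a provisional extrapolated maximum, since a uniform concentration error shifts the midpoint but not the plateau.

Assaying the old stock now cannot establish its earlier concentrations, so repeat the full titration for mutant and wild type side by side before reporting a defect.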